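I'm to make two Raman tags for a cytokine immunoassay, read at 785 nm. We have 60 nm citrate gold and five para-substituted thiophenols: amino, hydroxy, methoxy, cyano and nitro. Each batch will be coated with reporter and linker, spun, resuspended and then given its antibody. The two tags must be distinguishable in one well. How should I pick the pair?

Whatever I pick will take over the surface from something that already has a job there. When particles are held apart by adsorbed charge, replacing that layer can remove the repulsion, however well the newcomer mixes with water.

Here the thiol evicts citrate before any antibody arrives. If I went by spectra alone, or chose hydroxy because it looks water-friendly, I could have only black sediment to conjugate.

Which thiols are tolerated is something I have to know about this system: stability tracks the substituent's Hammett constant, σp, rather than its hydrophilicity. Electron-withdrawing groups preserve negative charge, probably because more binds as thiolate. Amino, hydroxy and methoxy are donors and cause aggregation. So I shortlist nitro (0.78) and cyano (0.66), and only then consult the bands, which are comfortably apart at 1336 and 2225 cm⁻¹.

I'll buffer 1 mL of colloid to 2 mM borate, pH 8.5, add 2 µL of 2 mM reporter along with the linker, rotate for five minutes, spin and resuspend. Antibody goes in only if the batch is still red, with absorbance near 539 nm matching identically handled uncoated gold.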